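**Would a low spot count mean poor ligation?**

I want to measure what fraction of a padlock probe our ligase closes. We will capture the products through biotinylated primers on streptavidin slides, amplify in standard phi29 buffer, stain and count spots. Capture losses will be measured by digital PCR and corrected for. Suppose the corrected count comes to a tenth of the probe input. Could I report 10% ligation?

**Best answer**

Incomplete capture is the obvious objection, but your correction covers it. What remains is that you are judging an early step through a later one whose efficiency you take to be perfect. Anything made but too faint to see is then recorded as never made.

On streptavidin glass, standard buffer yields dim, ragged rolling circle products with several intensity peaks. Many are missed, while others split into multiple spots. Your 10% would probably be an underestimate, and you might discard a good ligase.

To get roughly one bright, round spot from each captured circle, amplify with 15% PEG 4000: 15 µl of a 50% stock per 50 µl reaction, sealed and humidified for two hours at 37 °C. Don't substitute compaction oligonucleotides, which give far fewer spots. Before quoting a ligation yield, divide whole-well spots by captured circles (input minus unbound, by digital PCR across the junction) and confirm that the ratio approaches one.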